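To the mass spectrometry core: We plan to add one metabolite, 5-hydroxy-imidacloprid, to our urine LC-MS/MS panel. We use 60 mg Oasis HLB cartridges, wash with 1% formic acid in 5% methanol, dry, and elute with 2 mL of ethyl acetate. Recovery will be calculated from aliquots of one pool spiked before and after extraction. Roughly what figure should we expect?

Ion suppression is the usual fear with urine, but both sets of spikes will sit in the same extracted matrix, so it cancels from your recovery figure.

More relevant is that you are sending a new compound through a cleanup chosen for others. That gives low results whenever the newcomer washes away or stays stuck while the rest are collected. Under your conditions, HLB yields only about a tenth of the phenolic acid 4′-hydroxy-3-phenoxybenzoic acid, possibly because it binds too tightly to elute, whereas Bond Elut Plexa yields essentially all of it.

Such a loss needs a poor match between analyte, sorbent and solvent, however, and yours is a good one. For 5-hydroxy-imidacloprid, a polar neutral, the ranking reverses: Plexa loses most of it, and HLB recovers it well with exactly your wash and eluent. Expect close to 100%, keep your cartridges, and run the spikes as planned.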